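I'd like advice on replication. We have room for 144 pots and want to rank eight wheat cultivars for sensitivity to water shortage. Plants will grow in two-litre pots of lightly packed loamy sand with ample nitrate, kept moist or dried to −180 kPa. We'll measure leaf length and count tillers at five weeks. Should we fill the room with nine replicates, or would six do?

That depends on what separates your two treatments, and removing water from a granular material changes its mechanics too. Whenever two influences move together in every experimental unit, replication sharpens the estimate of their combined effect without telling you how much belongs to either.

Each of your dry pots will also be a harder pot, and roots that meet resistance slow the shoot, probably through a signal. Nine replicates could give you great confidence in calling a cultivar sensitive to water shortage when it mainly responds to strong soil.

Light packing won't protect you. Such soil can rise from around 0.3 MPa when wet to 1 MPa near −200 kPa, while 0.75 MPa alone shortens wheat leaves and removes a quarter to a half of the tillers.

I can't fix the replication without your variance, but I'd start with six and spend the remaining 48 places on sand columns, three loaded and three unloaded per cultivar. Stand them in nutrient solution with the water table 30 cm below the surface. About 17 kg on a 14 cm disc gives roughly 0.75 MPa, against 0.2 MPa under a foam dummy. Compare stressed-to-control ratios, because plant mass can differ tenfold between systems. If the leaf length rankings agree, report sensitivity to soil drying, quite possibly through hardening.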